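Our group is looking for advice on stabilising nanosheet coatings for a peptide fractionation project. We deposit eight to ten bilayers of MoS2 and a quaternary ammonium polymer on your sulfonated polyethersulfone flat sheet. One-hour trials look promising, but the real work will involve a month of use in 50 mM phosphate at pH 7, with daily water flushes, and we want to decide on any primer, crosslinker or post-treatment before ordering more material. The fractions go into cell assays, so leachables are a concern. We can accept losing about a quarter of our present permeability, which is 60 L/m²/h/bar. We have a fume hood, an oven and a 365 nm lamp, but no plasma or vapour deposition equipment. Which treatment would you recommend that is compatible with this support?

I would use a thin polydopamine primer and initially skip the crosslinker. It suits sulfonated polyethersulfone, needs no special equipment and improves adhesion with little to leach once washed.

Rinse out any preservative, then expose the active face to fresh 2 mg/mL dopamine hydrochloride in 10 mM Tris, pH 8.5, for 30 to 60 minutes, rocking in air. Rinse thoroughly and deposit your layers, polycation first. Longer priming narrows the pores, so if permeability falls below your 45 L/m²/h/bar limit, shorten it or drop two bilayers.

Also try drying unprimed coupons at 60 °C for 10 minutes after the final rinse, before immersion. Never-dried films can peel off polysulfone blends, and brief drying helps them hold without adding leachables. It may not carry over to your support, and with a free polymer it could cost more than a quarter of your permeability, so check both. Avoid complete drying, which collapses pores.

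If the layers themselves erode, substitute polyallylamine and crosslink with 0.1 to 0.5% glutaraldehyde for 30 minutes in the hood, then quench with glycine and wash extensively. Glutaraldehyde cannot crosslink quaternary ammonium groups, and residues can react with peptides and harm cells. Skip the lamp, which does little without a photoreactive additive.

Before ordering, run primed, briefly dried and untreated coupons for a month with your daily flushes, as the swings in salt level may stress the film most. Track permeability, peptide recovery and selectivity.

Wash finished membranes for 48 hours with several buffer changes, then test blank permeate on your cells, initially and weekly, because free polycation is cytotoxic. Check molybdenum by ICP-MS too. Priming will not stop MoS2 oxidising, so favour the 2H form over chemically exfoliated 1T.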